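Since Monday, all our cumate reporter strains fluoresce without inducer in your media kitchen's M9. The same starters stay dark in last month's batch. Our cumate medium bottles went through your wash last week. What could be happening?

The likeliest cause is cumate carried over from your bottles into the new M9, either on the glass and caps or through a shared wash. Several strains lighting up while the same starters stay dark in old medium points to the batch, although the wash link still needs testing.

These are the possibilities, in order:

1. Cumate residue reached the medium. The free acid dissolves poorly in water, can survive autoclaving, and induces sensitive reporters at a few micromolar. Replace the caps, and wash the bottles with alkaline detergent, followed by ethanol and thorough deionized water rinses.
2. A shared stock or dispenser was contaminated, or a cumate bottle was mislabeled. Remake the affected stock and replace the dispensing tubing.
3. The recipe changed. Added riboflavin or yeast extract raises green background, and a different carbon source can alter basal expression. Compare the two batch records and return to the old recipe.

Start by reading both batches without cells, which takes minutes and reveals fluorescent medium. Then grow one reporter and a reporter-free control for four to six hours in each of the following: old M9, new M9, old M9 shaken in a suspect washed bottle with its cap, and old M9 with cumate. Use disposable plasticware and normalize to OD.

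If only the reporter lights up in the bottle-exposed medium, you have good evidence of carryover. A negative result doesn't clear the wash, since the first fill may have removed the residue. In that case, make M9 in new plastic from fresh ingredients and swap in the kitchen's stocks one at a time. If the reporter-free control also brightens, look for background fluorescence or a microbial contaminant.

Meanwhile, use last month's batch or your own fresh M9, and repeat experiments run in the suspect medium. Have the batch held and its other users alerted, and keep cumate bottles labeled and out of the shared wash.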